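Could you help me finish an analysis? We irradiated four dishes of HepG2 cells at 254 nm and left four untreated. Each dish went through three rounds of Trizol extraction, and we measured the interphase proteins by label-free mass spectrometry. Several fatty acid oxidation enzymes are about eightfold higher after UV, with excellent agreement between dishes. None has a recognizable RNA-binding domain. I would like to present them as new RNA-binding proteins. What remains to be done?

The interphase collects more free protein when crosslinked complexes are present. Your untreated dishes therefore underestimate the background in the irradiated ones, and an enzyme could rise eightfold in every replicate without being attached to RNA. Further extractions will not eliminate this bias. Call the enzymes UV-enriched candidates while you do the following, of which steps 1 and 5 matter most.

1. Grow light and heavy SILAC populations, irradiate one, and combine equal amounts before adding Trizol. Free protein from both will then be carried along equally.

2. Precipitate complexes selectively, because methanol precipitation also brings down free protein. Emulsify the guanidinium-phenol suspension with chloroform and add lithium chloride in isopropanol. Alternate gentle inversion with one-minute rests at least five times, then vortex, pellet, and rinse with 95% methanol. Deplete DNA and repeat, adjusting conditions to retain RNA with minimal RNase-insensitive protein.

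3. Use each protein's irradiated (CL) and unirradiated (nCL) intensities to calculate its bound-to-free ratio, S/N = (CL − nCL)/(2 × nCL). Its bound fraction, (CL − nCL)/(CL + nCL), describes recovered material only. Divide summed bound intensity by total intensity to assess purity, aiming for roughly 90%.

4. Rank the enzymes beside established binders by S/N and abundance. Distrust trace proteins and S/N below 1, however significant, and require S/N above 3 for comparisons between conditions.

5. Before protease digestion, immunoblot equal aliquots treated with and without RNase. Attached RNA slows migration, so digestion should strengthen the band at the normal mass. For that band, S/N = (treated − untreated)/untreated. Include unirradiated material, nucleolin as a positive control, and β-tubulin as a negative control, and confirm digestion with an RNA stain.

Claim binding only for enzymes that shift. An absent or unchanged band leaves the question open, since free protein can mask a small bound population. Those enzymes need an independent in-cell assay.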